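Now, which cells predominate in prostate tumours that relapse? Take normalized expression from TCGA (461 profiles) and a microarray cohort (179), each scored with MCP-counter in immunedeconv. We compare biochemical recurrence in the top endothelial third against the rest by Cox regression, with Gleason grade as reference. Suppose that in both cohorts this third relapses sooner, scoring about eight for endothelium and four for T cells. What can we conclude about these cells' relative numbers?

An MCP-counter score is essentially the average log2 expression of a cell population's marker genes. It tracks that population's abundance across samples, but its level also depends on how strongly those particular genes are expressed per cell and how efficiently the platform measures them. Endothelial and T-cell scores use different genes, so each has its own unknown offset.

That matters directly here. A gap of four log2 units corresponds to roughly sixteenfold in marker signal, and differences between genes in expression and detection can readily be that large. Eight against four therefore means neither twice nor sixteen times as many cells, and does not establish which type is more numerous. Agreement between cohorts does not calibrate the scores, because the same marker differences carry into both.

The recurrence association could also depend on this algorithm's choice of markers. To overturn it as an endothelial finding, those genes would have to be reporting mainly some other cell type or process. That is less likely, since the markers were selected for specificity and ranking tumours on one score is the method's intended use. Replication across platforms adds support, although it does not test the marker set independently.

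Nothing can be concluded from these scores about the relative numbers of endothelial cells and T cells, or about which cells predominate. The supported finding is that tumours with higher endothelial scores than other tumours relapse sooner. Comparing numbers requires cell counts in sections stained for CD31 and CD3, or, more approximately, a method designed to estimate fractions, such as EPIC. Malignant epithelium, which MCP-counter does not score, probably outnumbers both.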